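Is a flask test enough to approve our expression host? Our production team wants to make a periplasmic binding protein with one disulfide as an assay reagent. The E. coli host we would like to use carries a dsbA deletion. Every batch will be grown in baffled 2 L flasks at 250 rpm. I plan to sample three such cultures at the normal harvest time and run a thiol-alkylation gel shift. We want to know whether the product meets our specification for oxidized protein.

Your test flasks are also your production flasks, and that makes the plan sound.

Aerated dsbA cultures can mislead people who are asking how much a protein depends on DsbA. Some envelope proteins, OmpA among them, remain substantially oxidized in the shaken mutant, and much of that oxidation relies on the oxygen available during growth. To assign a substrate, you would compare wild type and mutant in completely full screw-cap tubes as well as in flasks.

You only need to know whether the disulfide is there under manufacturing conditions. It counts toward your specification however it formed, and an oxygen-starved tube would describe a process you will never run.

Keep the medium, fill volume, induction and harvest time as they will be in production. Sample directly into ice-cold trichloroacetic acid at a final 10% (w/v), so that thiols do not oxidize during handling. Then alkylate, and run a nonreducing gel beside a reduced, alkylated standard. If the three flasks meet your oxidation specification, approve the host on that criterion.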